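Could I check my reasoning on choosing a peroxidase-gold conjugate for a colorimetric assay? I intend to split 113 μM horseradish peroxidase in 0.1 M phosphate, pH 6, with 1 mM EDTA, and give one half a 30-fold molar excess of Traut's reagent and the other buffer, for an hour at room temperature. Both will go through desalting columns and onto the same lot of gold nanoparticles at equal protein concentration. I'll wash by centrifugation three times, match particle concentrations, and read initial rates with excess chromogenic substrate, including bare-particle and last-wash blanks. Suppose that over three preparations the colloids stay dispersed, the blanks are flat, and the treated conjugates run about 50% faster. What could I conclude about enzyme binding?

At matched particle concentration and with excess substrate, the initial rate reflects the number of enzyme molecules per particle multiplied by their average activity. Flat blanks exclude appreciable catalysis by bare gold or free enzyme, and stable dispersions make aggregation an unlikely source of the difference.

One concern is that thiolation changes the enzyme itself. To explain the whole result, it would have to make HRP about 50% faster. HRP has only six lysines, not all of them readily reactive, and its fold is secured by four disulfides and bound calcium. It routinely tolerates coupling through those amines, and Traut's reagent preserves their positive charge. Reaction at pH 6 is also slow, so modification should be light despite the thirtyfold excess. Little change or a slight loss of activity is much more plausible than a large gain, and a loss would mean that the rates understate the improvement in binding. Both halves experience the same EDTA exposure and desalting.

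A second possibility is that thiol attachment holds the enzyme in a more favourable orientation, or preserves it better on the gold. This could contribute, so the rate ratio is not an exact molecule count. However, the substrate is small and the particle surface is open to solution. The more direct explanation is that native HRP has no free cysteine and adsorbs relatively weakly, whereas even one added thiol provides an anchor that survives three washes.

The reasonable conclusion is that Traut's treatment gives about 50% more bound peroxidase activity per particle, most likely because more enzyme is retained. The treated conjugate is the better choice on this measure. A claim of exactly 50% more molecules would need a separate protein measurement, but choosing the conjugate does not.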